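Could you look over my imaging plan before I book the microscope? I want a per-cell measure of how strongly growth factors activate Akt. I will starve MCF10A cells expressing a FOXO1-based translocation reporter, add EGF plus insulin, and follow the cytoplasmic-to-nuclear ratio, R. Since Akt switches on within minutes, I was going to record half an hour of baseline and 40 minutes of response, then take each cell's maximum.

Book enough time to record six hours after stimulation. In these conditions the reporter takes about an hour to become Akt-specific, so your maximum would include export that Akt did not cause.

Prepare an unstimulated group and three stimulated groups, pretreated respectively with vehicle, MK2206 and ipatasertib. Titrate each drug to its lowest fully effective dose. Expect even the drug groups to rise briefly before settling low.

At every frame, divide each drug group's median change from baseline by the vehicle group's. Open your scoring window once both fractions remain near zero. A window of 90-360 minutes is likely to work, but the timing is known for only one setup, so let your controls decide.

Score each cell as its median R in that window minus its baseline median, stopping about 75 minutes before any mitotic drop. The drug groups should come out near or below the unstimulated group. If vehicle traces crowd at a ceiling, reduce the growth factors or film longer.

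For the first 40 minutes themselves, measure Akt or PRAS40 phosphorylation.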